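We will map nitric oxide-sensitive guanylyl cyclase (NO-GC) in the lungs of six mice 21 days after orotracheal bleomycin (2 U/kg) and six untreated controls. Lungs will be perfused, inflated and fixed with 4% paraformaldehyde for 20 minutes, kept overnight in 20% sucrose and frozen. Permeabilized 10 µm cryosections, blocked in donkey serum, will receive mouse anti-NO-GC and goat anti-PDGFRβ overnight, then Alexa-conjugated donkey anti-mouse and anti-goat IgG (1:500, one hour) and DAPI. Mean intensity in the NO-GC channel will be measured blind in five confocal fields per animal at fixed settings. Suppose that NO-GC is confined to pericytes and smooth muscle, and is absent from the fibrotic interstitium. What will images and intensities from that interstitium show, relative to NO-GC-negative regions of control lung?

I first ask what indirect immunofluorescence assumes: that the secondary antibody finds only the primary. That holds in cultured cells or tissue from another species, but here anti-mouse IgG goes onto mouse lung, where it also binds endogenous IgG. Donkey serum doesn't block that.

Would perfusion remove enough? It clears the vessels, which helps in healthy lung, but bleomycin causes plasma leakage and recruits antibody-producing cells. Extravascular IgG stays in the lesions and gets fixed there, so the background is greater exactly where I want to measure. Collagen and macrophage autofluorescence could add to it, though probably less, depending on the channel. Fixed settings and blinding remove neither.

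I therefore expect the fibrotic interstitium to show diffuse or patchy signal, perhaps with bright plasma cells, and higher mean intensity than negative regions of control lung, despite containing no NO-GC. Overlap with PDGFRβ-positive fibroblasts could convincingly mimic expression.

I would run fibrotic and control sections without the NO-GC primary, expecting the interstitial signal to persist, alongside unstained sections for autofluorescence. For mapping, I would use a directly labelled or validated rabbit primary, or block with anti-mouse Fab fragments and verify that the background disappears.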